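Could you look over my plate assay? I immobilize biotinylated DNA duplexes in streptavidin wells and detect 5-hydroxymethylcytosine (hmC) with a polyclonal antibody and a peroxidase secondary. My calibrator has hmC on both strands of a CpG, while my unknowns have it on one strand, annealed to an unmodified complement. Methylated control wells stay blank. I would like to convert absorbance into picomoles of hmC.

Your unknowns could read nearly empty despite containing hmC. An antibody can bind hmC facing hmC or methylcytosine (mC), yet barely bind hmC facing plain C, even at high concentration. Neither blank methylated wells nor correcting for hmC count addresses this.

Coat equal amounts of otherwise identical hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C duplexes, then titrate the antibody. If hmC/mC outreads hmC/C while mC/mC stays blank, the opposite strand matters. In that case, assay both calibrator and unknowns as single strands. Evidence for this preference comes from just one polyclonal, so test yours.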